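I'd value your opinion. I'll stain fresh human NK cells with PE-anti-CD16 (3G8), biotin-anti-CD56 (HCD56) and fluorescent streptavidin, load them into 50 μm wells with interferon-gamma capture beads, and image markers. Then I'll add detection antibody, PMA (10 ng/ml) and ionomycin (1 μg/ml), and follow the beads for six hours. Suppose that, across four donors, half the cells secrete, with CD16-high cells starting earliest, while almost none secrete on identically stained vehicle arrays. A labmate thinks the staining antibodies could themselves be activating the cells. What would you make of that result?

Your labmate's mechanism is reasonable, since CD16 is an activating receptor, 3G8 can trigger it, and streptavidin will cluster the biotinylated anti-CD56. But if staining were driving secretion, the identically stained vehicle arrays would light up too. They barely do, so staining alone cannot explain a response in half the cells. Provided they also receive detection antibody, those arrays likewise argue against nonspecific binding to the beads.

A subtler possibility is that 3G8 primes CD16-high cells, giving them a head start that appears only on stimulation. The vehicle arrays cannot exclude this. However, soluble 3G8 is a much weaker trigger than cross-linked or immobilised antibody, and your streptavidin does not cross-link it. PMA and ionomycin also strongly drive protein kinase C and calcium signalling downstream of the receptor, leaving little for weak ligation to add. To create the ordering, priming would have to advance detectable secretion by tens of minutes or more, which seems unlikely. PMA will cause CD16 shedding, but you record the markers beforehand, so the cells remain correctly classified.

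I would take the result as real PMA/ionomycin-induced interferon-gamma secretion by about half the cells, with the CD16-high cells reaching detectable output first. That fits the known ability of CD56-dim, CD16-positive cells to respond quickly. Onset here means the time at which a bead crosses threshold, so it reflects secretion rate as well as starting time, and CD16 marks the early cells without necessarily causing their speed. The staining protocol can stay as it is.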